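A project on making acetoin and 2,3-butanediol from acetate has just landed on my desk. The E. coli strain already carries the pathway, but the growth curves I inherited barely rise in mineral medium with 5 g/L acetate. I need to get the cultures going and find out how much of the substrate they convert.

The natural first move is to add yeast extract and run an acetate-free control. The control is sound, but I could get healthy cultures making nearly equal diol in both flasks, and subtracting cannot create conversion. I will therefore keep the medium defined, adding vitamins and about 0.9 g/L aspartate once, at inoculation. I also want a host without ldhA and adhE, even for aerobic work. My yield will be the between-flask difference in total diols divided by acetate consumed. Strains differ, so I will check other aspartate doses, including none.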